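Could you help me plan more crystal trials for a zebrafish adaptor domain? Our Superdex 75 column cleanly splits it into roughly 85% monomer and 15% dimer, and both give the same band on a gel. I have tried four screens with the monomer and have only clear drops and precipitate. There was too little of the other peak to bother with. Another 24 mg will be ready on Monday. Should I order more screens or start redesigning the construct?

Give the dimer those same four screens first. You may obtain far more than 15%, since a slowly equilibrating protein can turn mostly dimeric after a few days in the cold.

On Monday, put 12 mg at 4 °C, at 5 mg/mL or so if it stays soluble. Separate the other half, plate what you can, and snap-freeze the spare protein.

Through at least Thursday, make the same analytical injection daily and track dimer area over total monomer and dimer area. Don't give up after one night. Check reducing and nonreducing gels for clipping and disulfide links, and stop waiting if the void peak swells or protein goes missing.

When the proportion flattens, prepare plates, rerun the column and discard the overlap. Concentrate and plate both species straight away, matching mg/mL and temperature.

Retest each pool one and three days later. If each remakes the other, still keep them apart and use only newly eluted or promptly frozen protein. Crystals may come from just one form, before it drifts back. Experience here is limited to one protein, which is why you should test both.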